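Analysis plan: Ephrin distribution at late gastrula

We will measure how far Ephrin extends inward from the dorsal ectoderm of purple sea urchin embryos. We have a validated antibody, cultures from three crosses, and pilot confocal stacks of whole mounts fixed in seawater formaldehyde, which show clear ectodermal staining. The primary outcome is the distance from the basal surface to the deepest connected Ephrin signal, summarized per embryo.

Eligible samples. Distances will come only from new embryos fixed for 20 minutes in cytoskeleton-stabilizing PEM fixative. Most Ephrin lies on cytonemes, thin basal projections that routine formaldehyde and methanol fail to preserve. Cell bodies still stain convincingly, so the pilot stacks could understate our outcome by up to 15 µm. They will serve only to identify the expressing tissue.

Preparation. We will drain the seawater, add at least 20 volumes of fresh, room-temperature fixative (4% formaldehyde, 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8), and afterward wash gently in PBS, block and stain.

Validation. Support for PEM is qualitative, and these concentrations are conventional starting values. We will first compare it with seawater formaldehyde in phalloidin-stained spares, requiring long basal projections and an intact blastocoel.

Measurement. Profile sections will include at least 15 µm of blastocoel, with zero set at the basal surface by DIC. Threads must contain both Ephrin and actin to count. Ventral ectoderm will be the negative control. We will report physical reach without inferring that signaling requires cytonemes.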